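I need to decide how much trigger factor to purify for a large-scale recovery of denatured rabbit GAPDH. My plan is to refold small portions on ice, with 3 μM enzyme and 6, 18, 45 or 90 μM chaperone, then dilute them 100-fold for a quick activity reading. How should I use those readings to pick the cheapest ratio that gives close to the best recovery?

Quick readings could steer you to the wrong ratio. Under these conditions, trigger factor keeps largely folded GAPDH monomers from assembling promptly, even after dilution. More chaperone means a longer delay before activity appears, so your richest mixtures would be undervalued.

Follow the 90 μM sample until its slope stops increasing. Allow 30–60 minutes at first, though that is an untried estimate, and watch for substrate depletion and product buildup. Then record every sample through its upward bend. Recovery is the slope of the steepest sustained straight section divided by the slope for an equal amount of native GAPDH.

Recovery may still drop at the top of the range. Assay a lagging 6 μM sample with and without chaperone added to reach 0.9 μM in the cuvette, and do the same with native enzyme to detect direct effects. If the addition depresses the final slope, equalize chaperone across all cuvettes.

Size your purification for the lowest ratio whose recovery, calculated this way, is within replicate scatter of the best.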